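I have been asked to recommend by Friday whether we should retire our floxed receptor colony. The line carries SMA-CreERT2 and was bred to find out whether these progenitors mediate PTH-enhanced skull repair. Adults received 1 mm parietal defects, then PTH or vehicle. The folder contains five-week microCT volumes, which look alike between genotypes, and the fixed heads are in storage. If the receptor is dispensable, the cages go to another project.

Before giving up the cages, I need to know whether these scans could have shown a loss. Roughly 60% of new bone in this model grows on the dural side, where this driver labels few cells. Overall loss is the sum of each compartment's share times its fractional loss. Halving the other 40% removes 20% of new bone, and if old bone fills 70% of the measured volume, I would see just 6%. Cropping to the hole would throw away surface bone I care about.

So the recommendation has to wait for this work:

1. I will map recombination in injured reporter mice on our exact deletion tamoxifen schedule.
2. Before measuring, I will name new bone area at the labeled sites, presumably the outer surface and leading edge, as primary. Dural bone will be my internal comparison.
3. I will use the five-week heads, since these defects close slowly enough that differences should remain. Keeping both surfaces intact, I will decalcify, section sagittally through the center and stain with hematoxylin and eosin.
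4. I will include 0.5 mm of flanking bone, extending that fixed length if pilot slides show growth farther out.
5. Using the cement line, staining and collagen alignment to identify new bone, I will trace it above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Each area gets averaged per mouse.
6. Within each compartment, I will compare genotypes and test the genotype-by-treatment interaction. Total new bone and microCT stay secondary.

Losses that follow the reporter map would argue for keeping the colony. A null at the labeled sites, with tight confidence intervals, would support retiring it. Unchanged dural bone cannot tell me whether dural cells need the receptor. On Friday I will ask to hold the breeders until the slides are read.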